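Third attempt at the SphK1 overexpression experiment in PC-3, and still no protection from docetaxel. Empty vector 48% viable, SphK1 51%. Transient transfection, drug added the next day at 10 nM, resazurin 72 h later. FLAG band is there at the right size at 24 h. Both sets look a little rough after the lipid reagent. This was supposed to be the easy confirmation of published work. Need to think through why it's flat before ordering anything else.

My best bet is that too few cells overexpress SphK1 for long enough to shift a whole-well reading. The FLAG band only shows that some cells expressed it at 24 h, and I read the plate at 96 h. If 20% are transfected and their viability rises from 48% to 70%, the well only reaches about 52%, which is essentially what I got. I'll stain for FLAG at 24 and 96 h, with and without docetaxel, before anything else. Few positive cells would support dilution, while enrichment among survivors would hint at protection.

Transfection stress is next, since both sets look rough and that damage could swamp a modest benefit. I'll compare untransfected, reagent-only and empty-vector wells, try half the lipid and DNA, and change the medium after 4 to 6 h. Splitting one transfection into all the assay wells the next day, then letting them attach overnight, should also reduce scatter. Each construct needs normalising to its own vehicle control.

The readout could also be hiding an effect. Resazurin mixes arrest with death, so cells saved from apoptosis but still arrested by docetaxel may barely register. I'll run 0.3 to 100 nM and measure annexin V or cleaved caspase-3 at 48 h. The most informative version is to co-transfect a little GFP plasmid, if we have one, and score death in GFP-positive cells, collecting the floaters too.

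If those cells still aren't protected, I'll check the construct's sequence and activity, because a band doesn't prove that it makes S1P. I'll also compare the paper's methods, especially serum level and stable versus transient expression. Serum supplies S1P to the control cells too, which could narrow the difference. That's only a possibility here, but I can check by running both constructs in ordinary and delipidated serum, with a docetaxel curve in each.

The fallback is a selected polyclonal pool with a matched vector control, tested by dose response and colony formation. If active SphK1 in most cells still does nothing, I'll accept that the protection doesn't reproduce in our PC-3 conditions. A fourth identical run won't help.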